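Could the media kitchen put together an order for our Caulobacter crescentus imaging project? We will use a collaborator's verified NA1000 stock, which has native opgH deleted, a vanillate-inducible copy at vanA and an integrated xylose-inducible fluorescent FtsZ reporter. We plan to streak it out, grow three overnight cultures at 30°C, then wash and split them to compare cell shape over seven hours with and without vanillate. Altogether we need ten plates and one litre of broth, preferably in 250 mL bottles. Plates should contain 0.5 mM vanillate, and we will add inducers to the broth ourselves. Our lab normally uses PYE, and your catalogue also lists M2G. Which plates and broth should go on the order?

The lab already grows its cells in PYE, so I need a reason to order anything else. What I am taking most on trust is that the medium will let the depletion show. If both halves of the split looked alike after seven hours, could PYE have hidden a real defect?

OpgH makes osmoregulated periplasmic glucans, which generally matter most in dilute surroundings. A rich broth could support a weakened envelope osmotically, making minimal medium the more revealing choice. But PYE is only about 0.2% peptone and 0.1% yeast extract, with very little added salt. M2G, with its phosphate salts, ammonium chloride and glucose, has the higher osmolarity. The phenotype could differ between them, but osmotic protection gives me no reason to leave PYE.

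Then I wonder about time, since existing OpgH and glucans must be degraded or diluted after the wash. With doubling times around ninety minutes to two hours, PYE allows roughly four generations, enough for about a sixteenfold dilution. Slower growth in M2G would allow less.

The best remaining argument for M2G is its lower fluorescence background. However, the main readout is shape, and an induced FtsZ fusion should give visible rings in cells grown in PYE. Extra FtsZ can itself alter shape, but both halves carry the same reporter and come from the same culture, so the comparison already accounts for that. Vanillate in the plates maintains OpgH during streaking, and a litre comfortably covers three small overnights, the washes and six cultures.

I would order ten PYE agar plates containing 0.5 mM vanillate and one litre of sterile PYE broth, without inducers, as four 250 mL bottles. I am confident that this suits the planned comparison.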